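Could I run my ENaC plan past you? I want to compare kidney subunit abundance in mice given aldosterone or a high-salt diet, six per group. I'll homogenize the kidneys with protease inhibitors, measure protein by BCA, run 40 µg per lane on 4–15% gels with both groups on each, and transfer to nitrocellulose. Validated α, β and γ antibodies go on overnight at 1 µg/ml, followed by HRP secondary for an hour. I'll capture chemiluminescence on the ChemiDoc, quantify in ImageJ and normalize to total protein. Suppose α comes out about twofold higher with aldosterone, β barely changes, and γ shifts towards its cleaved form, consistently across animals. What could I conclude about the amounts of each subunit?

Let's follow the subunits from kidney to band. We start with surface and intracellular ENaC together, and homogenizing keeps both, provided we don't discard the membranes. Could γ get cut in the tube? Inhibitors limit that, and identically handled samples are unlikely to produce a consistent shift in just one group.

On the gel, cleavage moves protein between bands, and we see only fragments carrying the antibody's epitope. So a weaker full-length γ band needn't mean less γ, and we should quantify both forms. Their transfer may differ somewhat, making the sum approximate. Likewise, our α figure applies to whichever forms we count.

At detection, each antibody has its own signal per molecule, but that cancels when we compare the same subunit between groups on one blot. With unsaturated exposures and total-protein normalization, we have little reason to distrust a consistent twofold difference.

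So we can conclude that, relative to high salt, aldosterone-treated kidneys have roughly twice as much α per unit protein, about the same β, and a greater proportion of cleaved γ, which fits established aldosterone physiology. Whether total γ changes depends on the summed bands. These are relative amounts within each subunit, so they don't give α:β:γ ratios.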